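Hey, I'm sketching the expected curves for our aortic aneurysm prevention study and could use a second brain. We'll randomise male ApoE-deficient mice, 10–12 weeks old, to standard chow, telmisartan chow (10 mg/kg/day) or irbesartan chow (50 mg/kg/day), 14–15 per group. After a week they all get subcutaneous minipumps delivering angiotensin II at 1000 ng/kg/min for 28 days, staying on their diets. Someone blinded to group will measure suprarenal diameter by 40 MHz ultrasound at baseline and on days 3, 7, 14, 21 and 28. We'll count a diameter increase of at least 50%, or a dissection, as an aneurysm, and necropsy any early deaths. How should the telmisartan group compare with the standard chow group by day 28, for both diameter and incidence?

Angiotensin II produces aneurysms in this model chiefly through AT1 receptors. Telmisartan is a potent, long-acting AT1 blocker, and 10 mg/kg/day, started a week early, should provide substantial blockade throughout the infusion.

That raises the possibility that protection merely reflects removal of the inducing stimulus. The groups receive the same pump dose but experience very different receptor stimulation, and this probably accounts for most of the effect. It limits any claim about aneurysms induced by other means, or about treating established disease. It does not weaken the prediction for this comparison, since blockade is the intended action of the drug.

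The groups will also differ in blood pressure, so passive distension will not cancel exactly between them. Lower pressure could make treated aortas look slightly narrower, but the likely difference is roughly several percent to a tenth of the diameter. That is far short of a 50% enlargement and cannot mimic a dissection.

Losses will not cancel either. Ruptures should occur mainly in controls, often in the first week or two, removing the worst aortas from later scans. This would understate the diameter difference without reversing it, and counting necropsy-confirmed aortic ruptures as events preserves the incidence comparison.

By day 28, the telmisartan group should have clearly smaller diameters and far fewer aneurysms. As rough estimates, the control curve should rise from about 0.9–1.1 mm to a mean of 1.5–1.9 mm, with wide scatter and much of the rise in the first two weeks. About 60–85% of controls, or 9–12 mice, should meet the endpoint, including perhaps two to four ruptures. The telmisartan curve should stay nearly flat, ending around 1.0–1.2 mm, with zero or one aneurysm and probably no rupture deaths.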